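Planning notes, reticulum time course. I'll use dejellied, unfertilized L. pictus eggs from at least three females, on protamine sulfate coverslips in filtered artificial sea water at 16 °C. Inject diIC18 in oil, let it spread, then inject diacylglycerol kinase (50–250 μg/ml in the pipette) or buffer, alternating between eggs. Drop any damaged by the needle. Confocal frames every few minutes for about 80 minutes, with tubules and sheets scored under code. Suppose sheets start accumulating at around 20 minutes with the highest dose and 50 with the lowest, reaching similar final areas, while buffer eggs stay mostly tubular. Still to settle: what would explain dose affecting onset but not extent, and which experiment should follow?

Could the oil, dye or time on the coverslip be producing the sheets? Buffer eggs share all three, are injected in alternation and stay mostly tubular over the same 80 minutes. None of those factors varies with enzyme dose either, so they cannot account for the shift in onset.

The kinase converts 1,2-diacylglycerol (DAG), a cone-shaped lipid that favours negative curvature, to phosphatidic acid. Enzyme concentration sets how quickly that happens, while the available substrate sets how far it can go. If tubules give way once DAG falls below a critical level, more enzyme will reach that level sooner, but every dose can eventually deplete much the same pool and convert the same stock of membrane. A fivefold dose range giving only a 2.5-fold change in onset is reasonable if enzyme spreading and membrane remodelling add a fixed lag.

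This explanation predicts that a cone-shaped lipid which the kinase cannot consume will protect the tubules. If sheets instead depend on losing a specific 1,2-DAG signal, a substitute with only a similar shape should do little.

The working explanation is therefore depletion of a finite DAG pool past a threshold, and the next experiment is a lipid rescue. Preload eggs with 1,3-DAG or phosphatidylethanolamine in phosphatidylcholine vesicles, inject one fixed kinase dose, and compare with eggs given carrier vesicles and kinase. Later or fewer sheets with both lipids would support a requirement for lipid shape.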